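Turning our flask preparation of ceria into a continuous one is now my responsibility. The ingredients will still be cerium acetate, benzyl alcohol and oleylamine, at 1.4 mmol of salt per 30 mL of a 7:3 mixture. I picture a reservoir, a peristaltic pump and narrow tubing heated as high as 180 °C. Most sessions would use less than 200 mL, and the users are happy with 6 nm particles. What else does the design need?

It needs a water feed. My one-reservoir sketch would clog, because that is what this ceria mixture does when pumped through hot tubing unaccompanied. My instinct is to keep water away from anything at 180 °C, yet here it boils and still prevents the blockage.

So I will bring precursor at 2 mL/min and water at 1.5 mL/min together in an unheated T-fitting. From there they will enter 1 mm fluoropolymer tubing, passing through 3 m at 120 °C, 3 m at 180 °C and 3 m at room temperature. I want the outlet held firmly in a vented receiver, with a shield in front and the hood running.

I will wash the solid three times with ethanol and cyclohexane and vacuum-dry it without heat. This route gives crystals of about 6 nm, twice the flask size, which suits our users.

A session much beyond 200 mL would take me outside the proven range, so there I would watch for deposits and recheck the product. I am building the rig with two feeds.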